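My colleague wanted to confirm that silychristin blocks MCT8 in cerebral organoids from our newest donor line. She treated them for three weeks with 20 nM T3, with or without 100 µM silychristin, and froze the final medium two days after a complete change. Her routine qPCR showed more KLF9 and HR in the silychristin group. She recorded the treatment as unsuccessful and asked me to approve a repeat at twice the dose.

Her data do not show that the treatment failed. Over this length of exposure, silychristin with T3 can increase both transcripts in brain organoids. They do not prove success either, since deiodinase inhibition produces the same direction. Doubling the dose would risk toxicity without settling anything.

She should first measure T3 in the frozen medium. More remaining hormone in the silychristin wells would be encouraging. Her design lacks organoid-free T3 wells, however, so the repeat should add them, along with vehicle and a T3 plus 30 µM iopanoic acid group, while keeping the original dose.

The deciding quantity is 1 − (T3 with organoids / T3 in organoid-free wells). A clear fall in this depletion, perhaps to half the T3-only value, supports inhibition if size and apoptosis are comparable.

She should also obtain 3,3′-T2 and 3′-T1 by LC-MS/MS. A transport block should leave T2's share of their sum about the same, whereas iopanoic acid should make it nearly all T2. These patterns are not widely replicated, so her own controls must set the cutoffs.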